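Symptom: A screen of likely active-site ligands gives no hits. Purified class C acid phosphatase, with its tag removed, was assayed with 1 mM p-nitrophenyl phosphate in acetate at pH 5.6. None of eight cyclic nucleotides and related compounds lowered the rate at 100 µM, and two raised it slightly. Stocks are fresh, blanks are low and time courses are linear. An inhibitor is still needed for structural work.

Possible cause: The acidic assay may be hiding inhibition. Ligands that stimulate at the activity optimum can inhibit at pH 8.

Remedy: Before replacing the compounds, rerun all eight at pH 5.6 and in Tris at pH 8. Lengthen the alkaline incubation as needed within the linear range. Stop with NaOH, read at 405 nm and divide blank-corrected rates by the vehicle rate for that pH. Keep anything that reproducibly inhibits in either buffer, without averaging. Evidence for this switch is limited, so confirm it with a dose series at both pH values.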